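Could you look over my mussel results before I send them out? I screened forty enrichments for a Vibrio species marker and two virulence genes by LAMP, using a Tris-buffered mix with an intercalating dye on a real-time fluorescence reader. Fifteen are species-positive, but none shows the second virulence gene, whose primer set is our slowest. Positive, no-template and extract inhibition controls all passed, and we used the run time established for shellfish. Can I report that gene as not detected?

Labelling these negatives "unconfirmed" in a rush of caution would attribute to your assay a weakness that it does not have. A slow primer set is a particular worry when LAMP is read with a pH indicator. There, amplification has to release enough acid to carry the dye through its transition, and a weak reaction in food extract can make DNA while the colour stays put. That can affect one target even when the species marker works, so doubtful negatives need another readout.

You ran a buffered mix and measured fluorescence from a dye that binds DNA. Your signal follows the product itself, with no pH threshold to cross.

Go ahead with your normal review. Apply the established fluorescence threshold and time cutoff, check the curves as usual, and record the controls. Report the fifteen samples as positive for the species, with the second virulence gene not detected, and state the portion tested and the assay's detection limit. There is no reason here to open tubes for gels or extend the incubation.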